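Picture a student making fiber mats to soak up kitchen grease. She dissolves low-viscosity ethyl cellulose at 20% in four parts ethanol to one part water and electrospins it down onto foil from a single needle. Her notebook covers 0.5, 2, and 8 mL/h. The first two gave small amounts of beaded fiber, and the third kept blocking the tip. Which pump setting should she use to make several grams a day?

Most of you would settle near 1 mL/h, expecting anything much faster to land wet. Yet this solution can become stable again beyond the troublesome range. Working in a fume hood, she should continue through 30 and 60 to 100 and 150 mL/h. Up there the cone retreats inside the needle, the jet steadies, and porous microfibers form, free of beads and more even than slow-spun ones. Fast flow probably outruns drying at the tip, while escaping ethanol may solidify the polymer in flight. She should keep the fastest repeatably steady setting whose fibers look separate and unbeaded under the electron microscope.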